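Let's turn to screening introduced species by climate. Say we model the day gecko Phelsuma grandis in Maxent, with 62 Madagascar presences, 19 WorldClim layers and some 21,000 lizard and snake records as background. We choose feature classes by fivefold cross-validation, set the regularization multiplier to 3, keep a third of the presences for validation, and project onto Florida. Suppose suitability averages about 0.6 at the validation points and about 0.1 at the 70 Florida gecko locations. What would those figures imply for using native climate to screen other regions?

The figures describe a model that recognises withheld native sites but rates occupied Florida sites as poor. One possible explanation is a fit so tight to Madagascar that everywhere else scores badly. With roughly 41 training presences and 19 correlated layers, that deserves consideration. However, a regularization multiplier of 3 strongly penalises complexity, the features were chosen by cross-validation, and withheld presences score about 0.6. Nearby validation points can flatter a model somewhat, but overfitting would have to produce a sixfold drop despite that smoothing, which is unlikely to be the main explanation.

A second concern is extrapolation. Southern Florida has winter cold snaps and seasonal patterns unlike those of the gecko's northern Madagascar range, so the exact value of 0.1 may depend on clamping and on which correlated layers carry the fit. A map of climatic novelty would show where this applies. Yet any practical screen would face the same difficulty, so it qualifies the number without rescuing the prediction.

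Provided the Florida records represent established populations, the reasonable reading is that the gecko lives in climates that its native distribution would not have flagged. An island range can be bounded by coastline, competitors and history well before physiological limits are reached, and buildings, irrigation or adaptation may extend it further. These figures cannot distinguish those causes. They do show that native climate alone can substantially underpredict where this species establishes, so a low score elsewhere should not be taken as evidence of safety. Screening should also draw on introduced-range records and thermal tolerances.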